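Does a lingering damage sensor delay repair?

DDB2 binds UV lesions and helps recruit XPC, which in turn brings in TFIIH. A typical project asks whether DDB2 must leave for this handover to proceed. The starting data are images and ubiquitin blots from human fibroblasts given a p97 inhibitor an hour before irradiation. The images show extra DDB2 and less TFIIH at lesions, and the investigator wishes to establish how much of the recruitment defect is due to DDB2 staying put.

It is tempting to conclude that trapped, ubiquitylated DDB2 obstructs repair. Yet pretreatment with a p97 inhibitor, like proteasome inhibition, can suppress UV-induced ubiquitylation, probably by exhausting free ubiquitin beforehand. The retained DDB2 may carry less ubiquitin than normal, and XPC may lose its modification too. The drug thus mixes retention with a second possible cause of poor recruitment. Separate them as follows.

1. Establish the response without inhibitor. Give 30 J/m² UV-C and harvest at several times around 15 minutes. Use denaturing lysis and nuclease digestion, then isolate DDB2 and blot for ubiquitin.
2. At the peak, compare vehicle with pretreatment, including unirradiated cells for each. Addition at or after irradiation is an untested alternative, worth adopting for detection only if it improves on vehicle.
3. Divide each ubiquitin signal by recovered DDB2, then by the same ratio for unirradiated vehicle.
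4. Examine XPC ubiquitylation and, ideally, free ubiquitin. A decline in both supports general depletion.
5. Test retention genetically. Rescue DDB2 knockout cells with either wild-type protein or a version lacking the first 40 residues. Expect this mutant to lack detectable UV-induced ubiquitylation and to stay at damage roughly a third longer. The knockout alone is inadequate, because it also loses XPC ubiquitylation.
6. Confirm that the mutant assembles its ligase complex and supports modification of other substrates. Then compare XPC and TFIIH recruitment between the rescued lines without drug.
7. Add the inhibitor to the mutant line. If recruitment falls further while DDB2 accumulation is unchanged, the drug has effects beyond DDB2 retention.

The evidence for suppression is narrow, covering two proteins in whole-cell material after an hour's pretreatment, and results elsewhere are mixed. Shorter exposures, later harvests or isolated chromatin may differ, so rely on step 2 to establish what happens in your system. The inhibitor remains useful for blocking extraction.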